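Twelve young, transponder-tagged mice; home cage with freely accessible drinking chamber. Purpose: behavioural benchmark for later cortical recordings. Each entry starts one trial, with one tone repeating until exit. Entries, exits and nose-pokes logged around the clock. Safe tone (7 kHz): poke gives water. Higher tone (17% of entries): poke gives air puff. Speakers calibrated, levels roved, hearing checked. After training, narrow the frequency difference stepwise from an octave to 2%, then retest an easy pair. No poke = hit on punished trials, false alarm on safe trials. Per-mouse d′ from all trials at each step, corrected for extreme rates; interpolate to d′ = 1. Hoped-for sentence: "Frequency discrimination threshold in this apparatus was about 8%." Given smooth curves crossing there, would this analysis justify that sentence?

Calibration and roving deal with loudness cues, hearing has been checked, and the final easy pair will reveal any loss of the rule. Having only 17% punished trials should bias mice towards poking, but d′ is designed to absorb a stable criterion shift.

That property depends on each trial being a decision about the stimulus, which is reasonable when a thirsty animal initiates trials in a short session. Here a trial is any entry, at any hour. A mouse may come in to explore or shelter, and then leave without poking whatever the tone. I would be scoring those visits as hits on punished trials and false alarms on safe ones.

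Do they cancel? Suppose a mouse seeking water has 84% hits and 16% false alarms, giving d′ of about 2. If half its entries are unrelated to drinking, the pooled rates become 92% and 58%, and d′ is about 1.2. An underlying d′ of 1 similarly becomes about 0.6. The crossing therefore moves to a larger frequency difference with no change in hearing. I don't know the real fraction of such visits, but nothing in the design keeps it small.

The curves could still be smooth, and the easy retest could match the original performance, since the dilution persists throughout. Correcting extreme rates doesn't touch it. Nor can I simply discard short or pokeless visits, because leaving promptly is also what correct avoidance looks like.

Does “in this apparatus” rescue the sentence? It limits the setting, but as a cortical benchmark, 8% would still be read as a discrimination limit, when it may partly reflect why mice enter the chamber.

So I wouldn't accept the sentence from this analysis alone. I would report that “all-visit avoidance performance reached d′ = 1 at about 8%”, noting that discrimination may be finer. Before quoting a threshold, I would refit the existing data with a per-mouse, tone-independent no-poke rate, anchored by safe trials in the easy blocks.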